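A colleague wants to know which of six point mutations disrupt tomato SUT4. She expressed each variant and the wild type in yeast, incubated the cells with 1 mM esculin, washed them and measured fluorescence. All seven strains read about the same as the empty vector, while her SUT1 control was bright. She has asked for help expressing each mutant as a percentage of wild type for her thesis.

Those percentages would be noise, because the wild type shows no uptake yet. At 1 mM esculin, a functional low-affinity transporter can sit entirely at background, however bright SUT1 is. She should repeat the wild type at 8 mM and pH 5 beside identically treated empty-vector cells, then confirm that 20 mM sucrose reduces uptake more than glucose or sorbitol does. These conditions come from potato SUT4 and experience elsewhere is mixed, so she must verify them for tomato. Once the wild type passes both checks, she can remeasure the mutants.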